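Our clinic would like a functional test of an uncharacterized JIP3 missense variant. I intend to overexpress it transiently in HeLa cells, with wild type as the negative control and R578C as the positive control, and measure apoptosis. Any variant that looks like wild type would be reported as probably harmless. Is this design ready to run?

Overexpressed wild-type JIP3 itself kills HeLa cells, in a way that depends on their paralog JIP4, whereas R578C stays toxic when JIP4 is lowered. Resembling wild type therefore cannot clear your variant. Add empty vector and run every plasmid under control and JIP4 siRNA. Normalize to vector within each siRNA, and blot for knockdown and matched expression. Your variant may not behave like R578C. If it keeps killing while wild type is relieved, confirm with a second siRNA and report support for a toxic gain of function. Otherwise, test inducible or endogenous expression before classifying it.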